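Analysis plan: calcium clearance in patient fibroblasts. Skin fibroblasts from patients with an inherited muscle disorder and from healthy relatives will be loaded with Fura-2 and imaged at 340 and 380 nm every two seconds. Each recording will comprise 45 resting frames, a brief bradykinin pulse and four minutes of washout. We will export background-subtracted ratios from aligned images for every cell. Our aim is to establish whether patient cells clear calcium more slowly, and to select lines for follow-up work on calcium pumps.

Each ratio comes from two fluorescence signals that fade under illumination, sometimes at different rates. The resting ratio then follows exp[−(k340 − k380)t]. Subtracting a constant leaves this trend in place, so a falling ratio could conceal slow clearance and a rising one could imitate it.

For each recording, we will therefore:

1. Fit D(t) = a·exp(−bt) to the mean ratio of the cell-covered field over the 45 resting frames, allowing either sign of b. Washout frames are excluded because calcium may still be elevated.
2. Extrapolate D and correct every cell with Rc(t) = R(t)·D(0)/D(t).
3. Subtract each cell's corrected resting mean, omitting values beyond two standard deviations.
4. Fit A·exp[−(t − tp)/τ] from the peak of height A at time tp, and inspect the residuals.

We will then summarize τ by donor and compare groups. Corrected baselines must be flat, and nonresponding cells must stay flat throughout. Recordings with spontaneous resting activity will be repeated. A line will advance only if its slow recovery persists when b is varied within its uncertainty.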